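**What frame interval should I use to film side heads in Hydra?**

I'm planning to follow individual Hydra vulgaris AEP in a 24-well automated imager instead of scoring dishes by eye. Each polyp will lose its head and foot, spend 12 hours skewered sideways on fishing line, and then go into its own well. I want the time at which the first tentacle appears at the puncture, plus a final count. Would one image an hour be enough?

Hourly images are a reasonable start, but change your strain before you set up the imager. AEP does not grow ectopic oral structures after that procedure, so you would have no onset times at any frame rate. Basel and 105 both grow them. Filming animals individually does nothing to remove that difference.

A quick expression check would not catch the problem either. Wnt pathway genes go up after 12 hours of impalement in AEP as well as in the two strains that go on to respond.

Here is how I would run it:

1. Get Basel or 105 polyps.
2. Cut off both the head and the foot. This matters even with the right strain, since intact Basel turns on Wnt genes without making ectopic structures.
3. Straight away, pass 0.3 mm fishing line through the middle of the body column, at right angles to its long axis.
4. Skewer some intact polyps too, as negative controls.
5. Take the line out after 12 hours, and exclude any animal that has healed around it.
6. Move the rest into wells and start recording.
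7. Count ectopic tentacles on day four, keeping them separate from those of the head regenerating at the oral cut. Then work backward through the frames to find when each appeared.

You may be considering AEP because you want to film a fluorescent derivative. Whether those transgenic lines, or other AEP stocks, share the failure has not been established. Before giving one any imager time, put about 30 of its polyps and about 30 Basel through the same surgery, with intact impaled controls, and score them by eye on day four. If your line grows ectopic tentacles, film it. If neither group does, look over your technique and culture conditions. If only Basel does, make your movies with Basel.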